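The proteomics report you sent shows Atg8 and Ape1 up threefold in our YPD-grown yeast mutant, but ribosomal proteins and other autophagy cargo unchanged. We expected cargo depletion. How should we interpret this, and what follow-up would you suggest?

Unchanged cargo doesn't rule out increased autophagy. In YPD, synthesis easily replaces a small loss of abundant proteins such as ribosomal subunits. Going by the changes you describe, I would consider three explanations:

- Increased expression is my best bet, since ATG8 and APE1 are both induced by nutrient stress. Flux may or may not rise with it.
- Delivery could be blocked, allowing Atg8 and precursor Ape1 to accumulate.
- Vacuolar breakdown could be impaired, trapping both in autophagic bodies.

Ape1 is a resident vacuolar enzyme that survives delivery, so you wouldn't expect it to be depleted anyway.

I would follow up in this order:

- Blot for Ape1 in wild type, mutant, atg1Δ and pep4Δ cells. Mostly mature Ape1 means delivery and processing work, while mostly precursor suggests a block or a saturated Cvt pathway.
- Check GFP-Atg8 cleavage and localisation in YPD and after two to four hours in SD-N. A dark lumen indicates failed delivery, whereas vacuolar GFP without cleavage indicates failed breakdown.
- Measure ATG8 and APE1 mRNA by RT-qPCR to test for induction.
- Use Pho8Δ60 to measure bulk flux, since Atg8 turnover alone doesn't establish that. Rapid division can dilute the signal, so before accepting a negative in YPD, arrest both strains with 200 mM hydroxyurea for four to eight hours and look for a rise in the mutant alone.

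Harvest at matched, low OD and compare doubling times, because slow growth or approaching glucose exhaustion can raise both proteins.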